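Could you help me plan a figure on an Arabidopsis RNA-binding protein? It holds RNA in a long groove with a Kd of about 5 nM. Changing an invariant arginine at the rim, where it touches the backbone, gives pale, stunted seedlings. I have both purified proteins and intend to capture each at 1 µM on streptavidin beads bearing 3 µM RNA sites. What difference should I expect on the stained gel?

Most people would start from the conservation and the sick seedlings and predict an almost empty lane. That can underestimate recovery severalfold, because the groove keeps its other contacts and your reagents are far above the Kd. Expect similar bands, with the mutant perhaps a little lighter.

1. Confirm on the structure that the arginine is exposed and does not read a base. A buried or base-specific contact would justify a lower forecast, as would misfolding.

2. Calculate occupancy as [S − sqrt(S² − 4PR)] / (2P), with protein P = 1 µM, sites R = 3 µM and S = P + R + Kd. Wild type is over 99% bound, and a mutant ten times weaker is still about 98% bound.

3. Keep washes short and identical, since a much faster dissociation rate could still drain the mutant lane.

4. Normalize each band to its input.

Experience differs between laboratories, so test this forecast with a gel shift, using trace RNA and a protein series spanning the Kd. That panel will tell you whether affinity has changed.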